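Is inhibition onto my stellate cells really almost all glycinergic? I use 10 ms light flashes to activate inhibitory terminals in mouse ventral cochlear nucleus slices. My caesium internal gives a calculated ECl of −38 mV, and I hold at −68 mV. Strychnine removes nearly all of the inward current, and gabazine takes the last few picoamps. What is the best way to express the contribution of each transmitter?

Holding at −68 mV may put you almost on top of the GABA reversal. Despite dialysis, it can lie as much as 30 mV below calculated ECl, and 10–15 mV below the glycine reversal. Since I = g × (V − E), your amplitudes could understate the GABA/glycine ratio severalfold. Not every lab finds this, so test it by measuring both current-voltage relations in every cell.

With QX-314 in the pipette, apply 800 ms steps from −105 to +15 mV in shuffled 10 mV increments, flashing at 600 ms. Repeat in strychnine, then verify that adding gabazine leaves nothing. Subtract the baseline and average 4–20 ms after flash onset. Use V = command − junction potential − total current × uncompensated series resistance.

Fit splines, taking the strychnine data as GABA and the difference from control as glycine. Read off where each crosses zero, and take both slopes at −60 mV as conductances. Report g_GABA/(g_GABA + g_gly) per cell, along with your window and flash duration, because longer flashes favour GABA.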